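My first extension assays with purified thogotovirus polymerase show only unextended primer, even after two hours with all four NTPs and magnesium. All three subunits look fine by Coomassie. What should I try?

My first suspect is the promoter RNA, since thogotovirus polymerase needs both the 5′ and 3′ ends. Preincubate it with a slight excess of each separate strand, 5′ first, for about 20 minutes.

If both are already present, try these in order:

- Change the primer. Thogotovirus does not snatch caps as influenza does, so try a template-matched dinucleotide at 100 to 500 µM with a radiolabelled NTP. If only the dinucleotide works, compare versions of your primer with two and three bases paired, since extra pairing may seat it poorly if this enzyme holds its template end rigidly.
- Add 1 mM manganese alongside 5 mM magnesium at 30 °C, keeping magnesium above total NTPs and salt near 100 mM.
- Check the enzyme by gel filtration and a promoter gel shift, since Coomassie shows neither assembly nor activity.

Run the first two side by side, with a no-enzyme lane. If nothing works, make a fresh preparation and purify it with promoter RNA.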